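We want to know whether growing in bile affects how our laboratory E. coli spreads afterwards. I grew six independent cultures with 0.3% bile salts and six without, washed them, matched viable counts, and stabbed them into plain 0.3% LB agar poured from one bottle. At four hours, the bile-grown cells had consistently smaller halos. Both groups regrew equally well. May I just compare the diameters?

Comparing diameters directly can mislead when bile is mixed into the plates, because it can soften the agar and ease spreading. Your cells, however, were washed and placed in the same plain agar, so both groups crossed equivalent gels.

Go ahead with your comparison, without adjusting the agar. Treat each independent culture as one replicate, and report the difference in mean diameter with its confidence interval, using Welch's t-test if you want a test. Describe the result as reduced spreading after growth in bile, which answers the question you asked.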